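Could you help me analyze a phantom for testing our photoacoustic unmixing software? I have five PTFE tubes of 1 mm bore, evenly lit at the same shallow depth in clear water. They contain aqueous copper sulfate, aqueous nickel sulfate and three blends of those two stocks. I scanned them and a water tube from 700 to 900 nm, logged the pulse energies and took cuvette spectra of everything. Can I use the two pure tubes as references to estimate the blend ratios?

Yes, you can use ordinary linear unmixing. Tube references become misleading when the container alters the absorber. The case to remember is indocyanine green in water, which collects on PTFE and seems to aggregate. It then images as a ring, with bands of more similar height and a peak some 20 nm too red. Your tubes contain only sulfates, which remain in solution and are the very standards used to expose that effect. You have no reason to change tubing.

I would do the following.

1. Reconstruct all wavelengths with the same settings, and divide each image by its logged pulse energy.
2. Place an equally sized region over each whole tube. Keep it fixed through the sweep and extract the mean.
3. Subtract the water tube's mean at each wavelength, and call the result S(λ).
4. Overlay each pure tube's spectrum on its cuvette spectrum, scaling both to their maxima. This is your routine check of spectral response. If they disagree, look at the energy readings, illumination and wavelength calibration.
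5. Return to the unscaled spectra, since their relative amplitudes carry the concentration information. Fit each blend by nonnegative least squares to S_blend(λ) = a × S_copper(λ) + b × S_nickel(λ).
6. Calculate a/(a + b) to estimate the volume fraction of copper stock, and plot it against the fraction you pipetted.
7. Plot the residuals against wavelength. A pattern shared by all three blends suggests a background or illumination error.

Concentrated salts change how efficiently heat becomes pressure, so a and b need not sum to exactly one. Taking the ratio removes a blend's overall scale, although a difference in efficiency between the two stocks can still bias it. Report the estimated fractions alongside the prepared ones, with the residuals.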